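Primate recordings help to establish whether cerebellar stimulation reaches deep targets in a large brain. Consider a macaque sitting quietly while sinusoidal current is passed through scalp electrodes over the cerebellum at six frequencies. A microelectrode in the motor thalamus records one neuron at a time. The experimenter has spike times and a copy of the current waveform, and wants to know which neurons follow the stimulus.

Score each neuron twice at every frequency. From its N spike phases θ, calculate the phase-locking value, PLV1 = |mean(exp(iθ))|, and its doubled-phase counterpart, PLV2 = |mean(exp(2iθ))|. Judge responsiveness from the larger, with 4.2/√N as a conservative threshold.

Cerebellar stimulation can concentrate thalamic spikes at two phases half a cycle apart, probably because differently oriented Purkinje cells respond to opposite half-cycles. These clusters cancel in PLV1, even under strong entrainment, whereas doubling superimposes them. How often this happens in awake primates is uncertain, so inspect each phase histogram too.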